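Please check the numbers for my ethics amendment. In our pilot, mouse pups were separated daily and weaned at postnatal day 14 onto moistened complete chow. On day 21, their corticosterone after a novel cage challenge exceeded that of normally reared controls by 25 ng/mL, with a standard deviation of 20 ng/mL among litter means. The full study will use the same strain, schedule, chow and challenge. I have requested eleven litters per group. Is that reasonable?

Corticosterone in early-weaned pups depends on what they eat, so an effect size belongs to the diet on which it was measured. Trouble arises when a rise obtained on incomplete recovery gel, which may partly reflect malnutrition, is used to plan work on chow, where it can disappear. Your pilot and full study both use the same complete chow, so your estimate applies and the standard calculation is appropriate.

1. Calculate litters per group as 16 × (SD/difference)², for about 80% power at two-sided α = 0.05. Here, 16 × (20/25)² is 10.24, which rounds up to your eleven.

2. Consider a margin for lost litters and pilot uncertainty. A true difference of 20 ng/mL would require about sixteen.

3. Randomize whole litters, keep the challenge and sampling times fixed, and monitor growth against your humane endpoints.

4. Compare litter means, and report the difference with its confidence interval as the effect of separation with early weaning on stress reactivity.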